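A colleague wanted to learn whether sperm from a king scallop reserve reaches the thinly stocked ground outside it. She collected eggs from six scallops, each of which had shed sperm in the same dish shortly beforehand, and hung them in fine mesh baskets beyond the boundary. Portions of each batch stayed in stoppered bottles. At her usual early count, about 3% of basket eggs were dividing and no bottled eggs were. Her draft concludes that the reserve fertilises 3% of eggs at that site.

The counts do not yet support that conclusion. King scallops are hermaphrodites that can self, and these eggs went to sea with their parent's sperm. Every embryo could have arisen without any contribution from the reserve. The bottles show only that no cleavage was seen in those portions at that time. Limited evidence from corals suggests that selfing can lag by hours, which she can check in scallops by recounting the bottles later.

The decisive evidence is parentage. She should repeat the deployment with families kept apart, add washed, sperm-free eggs, and rear the embryos. She should then genotype larvae, egg donors and reserve adults at several hundred SNPs, and assign fathers while allowing selfing, typing errors and unsampled adults. Foreign alleles indicate outcrossing, whereas exclusively maternal alleles with roughly halved heterozygosity indicate selfing.

Multiplying basket fertilisation by the outcrossed share gives the contribution of other scallops, some of which may live outside the reserve. For now, the draft should say that outcrossing was at most about 3% and may have been absent.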